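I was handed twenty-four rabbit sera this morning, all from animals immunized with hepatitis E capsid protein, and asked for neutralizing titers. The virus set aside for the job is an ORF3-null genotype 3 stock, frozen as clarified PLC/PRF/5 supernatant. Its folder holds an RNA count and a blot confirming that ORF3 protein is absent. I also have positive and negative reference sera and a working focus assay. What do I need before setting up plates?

My first thought is that no ORF3 means no envelope, but the blot cannot tell me that. PLC/PRF/5 cells release this mutant at nearly wild-type RNA levels, still wrapped in membrane. Good sera could look negative, and pelleting would leave the wrapping on. I must strip it as I would wild type.

I will add one volume of 10% sodium deoxycholate to nine of supernatant, hold it for 2 hours at 37°C, and keep the retentate from a 50 kDa polyethersulfone filter spun at about 3,300 × g for 10 minutes. One aliquot gets mock treatment. If virus-free medium processed with detergent harms my cells, I will add buffer exchanges.

The RNA count is a poor guide to infectivity, so I will titrate afterward. I will then pilot 100 focus-forming units against fourfold serum dilutions for 1 hour at 37°C and report reciprocal 50% endpoints.

The evidence comes from one strain, so my reference sera go first, against both aliquots. Dose-dependent neutralization only after treatment would indicate shielding. My titers will describe anti-capsid activity without establishing protection.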